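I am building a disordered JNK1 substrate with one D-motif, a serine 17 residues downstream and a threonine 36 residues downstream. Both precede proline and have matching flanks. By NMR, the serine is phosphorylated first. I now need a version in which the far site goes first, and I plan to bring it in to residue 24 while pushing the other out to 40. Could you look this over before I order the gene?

Keep the spacing and exchange the two acceptors instead. From about 13 to 43 residues downstream, JNK1 responds little to distance. Order depends mainly on flanking sequence and on serine reacting faster than threonine, so your relocated serine would probably still win. Keep the flanks matched and both sites downstream, since upstream sites are strongly suppressed. This rests mostly on one scaffold, and other labs' results are mixed, so check the reversal yourself: fit each site in both constructs to p(t) = 1 − exp(−kt) and compare the rates.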